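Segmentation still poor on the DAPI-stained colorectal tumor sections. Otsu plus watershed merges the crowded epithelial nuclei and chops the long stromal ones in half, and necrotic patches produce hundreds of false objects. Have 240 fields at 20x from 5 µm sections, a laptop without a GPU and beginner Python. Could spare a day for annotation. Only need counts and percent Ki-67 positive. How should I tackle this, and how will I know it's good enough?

Switch to StarDist in QuPath, which handles crowded nuclei well and needs neither a GPU nor Python.

1. Exclude necrosis by hand or with a pixel classifier.
2. Run the pretrained dsb2018_heavy_augment model on DAPI, starting at 0.5 µm/pixel and probability 0.5.
3. Train an epithelial versus stromal object classifier, then threshold mean nuclear Ki-67.
4. Spend most of your day clicking positive and negative nuclei in 20 varied crops of about 150 cells. Tune on half and test on the rest, from different tumors.

I'd accept counts within 10% and Ki-67 within five percentage points, without consistent bias by group or crowding. A colleague's recount of five crops shows what agreement is realistic.

If it fails, fine-tune Cellpose on a few outlined crops using a free Colab GPU.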